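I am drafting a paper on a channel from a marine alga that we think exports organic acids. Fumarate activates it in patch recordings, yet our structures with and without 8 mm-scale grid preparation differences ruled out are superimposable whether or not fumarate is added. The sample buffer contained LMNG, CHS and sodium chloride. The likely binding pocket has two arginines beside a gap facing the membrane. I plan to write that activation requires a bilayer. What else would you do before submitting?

Hold that conclusion until you have made a preparation that never meets CHS. This additive accumulates in micelles and could reach through your gap, placing its succinate where fumarate belongs and favoring a lipid-blocked pore in both samples.

Freeze the new protein with and without fumarate. Sort each particle set equally thoroughly by pore and lipid density, imposing no symmetry, because averaging can hide an unplugged minority. Evidence for this mechanism is thin, so let that comparison decide. Meanwhile, write only that no fumarate-dependent change was detected in the presence of CHS.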